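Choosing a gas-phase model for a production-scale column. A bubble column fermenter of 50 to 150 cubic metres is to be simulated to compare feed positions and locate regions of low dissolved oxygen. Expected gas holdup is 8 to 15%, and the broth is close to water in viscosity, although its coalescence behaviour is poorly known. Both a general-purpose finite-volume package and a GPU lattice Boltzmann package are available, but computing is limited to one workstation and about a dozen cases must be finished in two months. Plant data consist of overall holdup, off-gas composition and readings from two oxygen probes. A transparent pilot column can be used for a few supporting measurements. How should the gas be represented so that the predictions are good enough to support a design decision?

I would use an Euler-Euler model in the finite-volume package, with unsteady RANS and one effective bubble size. The column holds hundreds of millions of bubbles, and treating them as a continuum allows a few hundred thousand cells. A population balance would mostly add coalescence parameters that the data cannot constrain.

Start with 4 to 6 mm bubbles, Tomiyama or Ishii-Zuber drag and turbulent dispersion. Include hydrostatic expansion, pressure-dependent solubility and gas-phase oxygen depletion, which all matter at this height. Adjust drag to match holdup and kLa to match the off-gas balance, keeping the two probes as an independent check. Use the pilot column to compare holdup and gas disengagement in real broth, including antifoam, with water, and so bracket the bubble size.

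Feed position barely affects the flow, so compute a few flow fields and reuse them for substrate and oxygen transport with uptake kinetics. Confirm the best two positions in fully transient runs at both ends of the size range. A ranking that survives supports the decision, although absolute oxygen levels will be less certain.

Lattice Boltzmann with bubble parcels is the better choice if fluctuating feed plumes matter most, provided a one-week trial shows acceptable speed and holdup at 15% gas. Check the parcel force scaling, since M-Star's default third-law coupling exponent of 0.5 makes 50 bubbles push like seven, weakening circulation while kLa barely changes. An exponent of 1 restores the full force but can be unstable at production scale, where the best value is uncertain, so check parcel size and exponent together against measured circulation. If both approaches prove too slow, screen the feeds in a compartment model built from one flow solution.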